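A metabolite that falls inside drug-treated cells is easily dismissed as one they have stopped making. Yet it may be the very molecule that carries the drug's effect, possibly exported and then diluted beyond notice in the medium. In general, finding little of something in one place may only mean that it leaves quickly.

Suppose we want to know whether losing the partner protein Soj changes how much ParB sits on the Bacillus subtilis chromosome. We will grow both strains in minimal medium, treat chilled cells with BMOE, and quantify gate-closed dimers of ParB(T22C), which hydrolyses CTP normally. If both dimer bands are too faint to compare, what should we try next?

This assay counts one state that molecules can leave, and a briefly occupied state looks empty however many pass through it. The closed gate corresponds to the cell interior, and reopening, probably driven by hydrolysis, to export. Much chromosome-associated ParB is apparently open, so faint bands would understate association and could conceal a real effect of Soj.

Normal ParB(T22C) barely cross-links in cells even with every parS loading site present. Blocking hydrolysis with E78Q gives a strong band, but that protein closes largely without parS. Neither version measures loading, so change the assay.

1. Keep hydrolysis-proficient ParB and immunoprecipitate chromatin with anti-ParB serum.
2. Measure recovery relative to input by qPCR at each parS, its flanks and a distant locus.
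3. Use a strain lacking parS as the baseline.
4. Check any difference by imaging the fraction of fluorescent ParB in foci.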